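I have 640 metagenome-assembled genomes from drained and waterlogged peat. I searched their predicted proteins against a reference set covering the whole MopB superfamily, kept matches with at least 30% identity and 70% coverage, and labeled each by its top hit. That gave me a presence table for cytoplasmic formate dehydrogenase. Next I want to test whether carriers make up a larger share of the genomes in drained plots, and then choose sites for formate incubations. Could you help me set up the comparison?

Rebuild the presence table first, because a substantial share of those hits may be NuoG (Nqo3) of complex I. This subunit has the fold and N-terminal iron-sulfur domains of formate dehydrogenase but lacks its molybdenum or tungsten cofactor. One missing metal ligand hardly changes a score, so top hits can be wrong even with NuoG among your references. Complex I is common in aerobes, which means drainage could appear to favor formate dehydrogenase simply by favoring them.

1. Repeat the search on nucleotide contigs and translate the complete genes. Keep selenocysteine positions, which gene callers often mistake for stops.
2. Align every candidate, including the strongest matches, with characterized formate dehydrogenases and NuoG proteins. Find the metal-ligand column from an enzyme of known structure, keeping it distinct from the iron-sulfur cysteines.
3. Retain sequences with cysteine or selenocysteine there. Exclude well-aligned sequences with neither, and label fragments and doubtful alignments unresolved. This decision matters most to your result.
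4. Compare the calls with a tree and the flanking genes. Complex I neighbors point to NuoG, while formate dehydrogenase partners support the enzyme. If many genomes have complex I but seem to lack NuoG, broaden your references.
5. For each plot, divide the genomes with at least one retained sequence by the genomes surveyed. Repeat with unresolved candidates included, record the fraction of hits excluded, and rank the families again.

Now compare drained and waterlogged peat, using plots as replicates and running both versions of the table. There is no established error rate to subtract, and yours may differ between treatments, so examine the excluded fraction in each.

Choose incubation sites from the corrected counts. Until then, your table shows formate dehydrogenase-like or Nqo3-like homologs. Even an intact ligand does not prove substrate, activity or reaction direction, so the incubations remain worthwhile.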